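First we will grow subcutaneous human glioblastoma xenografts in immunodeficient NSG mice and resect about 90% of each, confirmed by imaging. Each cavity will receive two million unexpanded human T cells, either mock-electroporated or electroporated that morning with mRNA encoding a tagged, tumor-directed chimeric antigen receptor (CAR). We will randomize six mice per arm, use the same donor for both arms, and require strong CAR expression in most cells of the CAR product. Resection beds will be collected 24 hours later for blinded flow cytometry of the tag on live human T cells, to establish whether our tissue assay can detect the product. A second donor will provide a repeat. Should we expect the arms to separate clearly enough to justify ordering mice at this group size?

Transient expression is the natural worry with mRNA, but your timing suits it. CAR protein generally appears within hours of electroporation and persists for a few days, and unexpanded T cells will hardly divide in 24 hours, so they will not dilute it. Resting cells can be harder to transfect, but requiring strong expression in most of the product already covers that.

Contact with the remaining tumor could pull some receptor off the surface and dim the tag. However, cells placed in a cavity will not all engage antigen at once, and remaining mRNA can replenish the receptor. Even if the positive fraction fell from, say, 70% to 20%, it would stand well above a mock background of a few percent.

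Recovery from a bloody surgical bed will be incomplete, but the cells are delivered directly to the tissue you collect, and NSG mice lack the T, B and functional NK cells that would reject them. Recovering just 0.1% of two million gives 2,000 cells, enough to estimate a 20% positive fraction to within about two percentage points. Dead cells, autofluorescent macrophages and nonspecific antibody binding could imitate the tag, but gating on live human T cells removes most of that, and the mock arm shares the donor, electroporation and surgery, so it measures what remains.

Variation between mice will therefore matter more than counting error. Six per arm gives roughly 80% power for a difference of 1.8 standard deviations, and a tag present in only one arm should exceed that comfortably. Uneven resection and recovery should affect cell yield more than the distinction between tagged and untagged cells, and the second donor tests whether the result repeats.

I think clear separation is very likely, and six mice per arm is reasonable for establishing detection. Go ahead and order them as planned.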